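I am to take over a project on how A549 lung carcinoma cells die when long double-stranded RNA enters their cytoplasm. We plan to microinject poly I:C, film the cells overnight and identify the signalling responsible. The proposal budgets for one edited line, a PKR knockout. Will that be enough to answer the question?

One line could hide a partner. In HeLa cells, fast, complete killing by injected poly I:C takes both PKR and TRIF, the TLR3 adaptor. TRIF signalling hardly kills until PKR makes it lethal, at least partly by depleting cFLIP. A549 may differ, so I need to measure its TRIF dependence.

I'll compare survival curves for parental cells and PKR, TRIF and double knockouts. I'll also trigger a drug-activated PKR fusion, add poly I:C to the medium, and do both together, looking for extra death that requires TRIF. I'm ordering three knockouts.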